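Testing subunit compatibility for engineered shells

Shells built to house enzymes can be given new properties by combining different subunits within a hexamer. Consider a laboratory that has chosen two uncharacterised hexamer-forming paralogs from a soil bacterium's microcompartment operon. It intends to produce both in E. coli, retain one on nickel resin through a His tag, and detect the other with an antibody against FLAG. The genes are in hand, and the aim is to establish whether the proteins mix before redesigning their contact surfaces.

The first task is to choose tag positions experimentally. Defaulting to two C-terminal tags can obscure association. Synechocystis CcmK4, for example, appears to be proteolysed when tagged there, and its association with CcmK3 is best seen with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. The weaker signal from same-end tags is known only qualitatively, so every new pair needs its own screen.

Express each subunit alone with a short tag at either terminus, noting extra bands and solubility. Retain insoluble forms, which a partner may rescue. Then co-express all four positional combinations, using a T7 promoter and terminator per gene and inducing at 37°C with 0.2 mM IPTG for three to four hours. Include bait co-expressed in His-tagged and FLAG-tagged forms to define efficient mixing.

Adopt the combination yielding abundant, intact bait and the strongest partner signal as the parent for redesign. A blank blot is uninformative if no bait was recovered. Confirm shared hexamers by isolation and dissociation in native mass spectrometry, and test shell incorporation separately.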